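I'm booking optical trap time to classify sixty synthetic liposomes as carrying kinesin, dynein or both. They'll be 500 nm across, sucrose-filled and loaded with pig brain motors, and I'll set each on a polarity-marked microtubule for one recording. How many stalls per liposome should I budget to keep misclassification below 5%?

Your repeats would all share one landing, and repetition can't reduce uncertainty from something it never varies. Molars can consistently look oversized by length yet undersized by area, however many you measure.

Here, more stalls may just resample one patch of membrane, making mixed liposomes look pure. Lipid-coated beads behave this way, probably through restricted rotation. For liposomes, check by piloting for reversals after reorientation.

Budget placements, since one-way stalls identify only the motors engaged in that orientation. Allow about 45 seconds for activity and record several stalls. Then lift the liposome, let it tumble with the trap briefly off, and retest on the same microtubule. Assuming independent placements, book up to six active ones each if directions split evenly, or fourteen for an 80:20 split, stopping once both directions appear.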